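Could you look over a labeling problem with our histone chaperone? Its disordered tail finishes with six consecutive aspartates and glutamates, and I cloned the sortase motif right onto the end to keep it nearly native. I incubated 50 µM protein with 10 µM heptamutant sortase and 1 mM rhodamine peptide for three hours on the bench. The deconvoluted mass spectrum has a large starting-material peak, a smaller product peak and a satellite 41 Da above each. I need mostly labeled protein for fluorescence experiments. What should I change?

A spectrum like yours arises when sortase has processed only part of the protein. Unreacted molecules keep their original mass, ligated ones appear at the product mass, and either can pick up acetonitrile during analysis to give the 41 Da satellite.

The first suspect is the acidic run touching your motif. Such a run can slow ligation however exposed the tail is, perhaps because the motif's leucine enters the enzyme's binding pocket less readily. I would fix the junction before spending more dye.

First, insert a single glycine between the last acidic residue and the motif, and keep the customary glycine on the far side. With abundant partner, this can give nearly full labeling over several hours. If the chaperone will not survive that long, insert a ten-residue glycine-serine linker instead. That can finish in roughly half an hour, at the price of a less native tail.

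Second, follow a small room-temperature reaction for four hours, taking a sample each half hour. Avoid shortening or chilling it, as the minimal spacer needs time.

Third, do this with the rhodamine peptide at 1 mM if that is what you will use later. Your excess is 20-fold, whereas my time estimates assume about 200-fold triglycine, so you may see a slower rise or a lower plateau.

Fourth, work out P / (P + S + H) at each time, where P, S and H are the deconvoluted areas of product, substrate and hydrolyzed protein. Include each satellite with its parent. Harvest the preparative reaction when this fraction levels off.

Finally, test histone binding against the unmodified chaperone, since the tail may contribute to function.

The acidic effect has been characterized only narrowly, and charge itself has not been shown to be responsible. Including your present construct in the time course will tell you how much the glycine helps.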